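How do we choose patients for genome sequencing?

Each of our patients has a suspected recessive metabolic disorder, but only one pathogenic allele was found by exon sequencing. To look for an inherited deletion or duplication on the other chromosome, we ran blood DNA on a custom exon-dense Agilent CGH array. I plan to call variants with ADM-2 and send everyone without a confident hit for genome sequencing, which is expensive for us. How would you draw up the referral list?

Best answer: Your referrals depend on catching variants only a few probes wide. If "confident" means scoring above 8, you may miss roughly half the real ones and sequence those patients needlessly. Meanwhile, an extended baseline shift could make someone look solved, since ADM-2 scores rise with interval length.

Generate candidates at threshold 6 (centralization and GC correction on, Fuzzy Zero off), requiring just two probes and a mean log2 ratio exceeding 0.3 in magnitude. Retain those where a third or more of the probes, and at least two in three-probe intervals, reach −0.8 for deletions or +0.5 for duplications. Baseline shifts seldom approach single-copy amplitude.

Two readers should then examine each profile, particularly the patient's suspect gene, even without a call. Take someone off the referral list only after independent confirmation of a variant that explains the second allele. Repeat arrays with a derivative log ratio spread of 0.3 or more before referring.

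These cutoffs are provisional, so benchmark them against small confirmed variants and refuted calls. A negative array excludes neither a small variant nor mosaicism.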